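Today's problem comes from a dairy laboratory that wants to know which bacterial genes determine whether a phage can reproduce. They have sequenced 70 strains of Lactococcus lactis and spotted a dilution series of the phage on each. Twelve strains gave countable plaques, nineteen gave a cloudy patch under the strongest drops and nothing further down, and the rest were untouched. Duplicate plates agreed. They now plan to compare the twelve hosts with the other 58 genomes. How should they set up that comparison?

Before comparing genomes, they need to check the labels, because nineteen of those 58 strains have not been classified yet.

A cloudy patch can come from lysis from without, abortive infection, or enzymes and bacteriocins in the lysate. It can also come from productive infection. To make a plaque, a phage must spread through agar over several cycles before the lawn matures, and it can lose that race while still making progeny. Duplicate plates just run the same race twice. If you put real hosts in the negative group, the gene you want may appear on both sides. If you call all nineteen positive, you will probably mislabel even more.

So ask each of the nineteen whether it makes more phage. Grow it to exponential phase in broth, add about one phage per ten cells, and measure the starting titre. That low dose limits lysis from without and lets progeny stand out. Alongside, set up phage in sterile medium, phage with its propagation strain, and each strain alone to reveal resident phages. Incubate for 24 hours with gentle shaking, at 30 °C for these bacteria. Remove the cells and titrate on the propagation strain, since that is where you know plaques can form.

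Now calculate log10(final titre / starting titre), using at least two independent experiments, each in duplicate. Accept a reproducible rise that exceeds both titration error and any change in the cell-free tube, and repeat anything borderline.

Strains that pass join the hosts, recorded as "amplified in broth without forming plaques", with no efficiency of plating. Record the others as "no amplification detected under these conditions". Perhaps only a minority will move, but the evidence is too narrow to predict how many in lactococci. Once you have those labels, compare the genomes.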